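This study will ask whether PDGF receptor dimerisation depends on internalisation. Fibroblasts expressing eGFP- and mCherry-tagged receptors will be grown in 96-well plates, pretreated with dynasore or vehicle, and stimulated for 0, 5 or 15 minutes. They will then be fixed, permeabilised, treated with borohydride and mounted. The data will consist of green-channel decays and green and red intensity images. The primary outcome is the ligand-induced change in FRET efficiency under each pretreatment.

Efficiencies will be interpreted only after the inhibitor passes a fluorescence check. Dynasore emits in both channels and can persist through this processing to permeate the mountant, lowering apparent eGFP lifetime from about 2 ns to roughly a third of that. Treatment-matched donor references cannot reliably remove this false FRET, since the drug's photon share varies with expression and quenching. Evidence for the interference is limited, and the remedies below require local validation.

1. **Prepare blanks first.** Cell-free, untransfected and donor-only wells will receive drug or vehicle and full processing. Both channels will be imaged with the study's settings and mounting-to-imaging delay.
2. **Review raw data.** Before masking or background subtraction, we will flag diffuse intercellular signal and any drug-related shortening of donor-only lifetime.
3. **Predict the bias.** The share f equals drug-dependent counts in untransfected cells divided by total counts in expressing cells. Taking τdrug from treated cell-free wells, we will calculate τobs ≈ (1 − f)τcell + fτdrug. The predicted shift must be well below the anticipated ligand effect. A passing compound needs no correction.
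4. **Act on failure.** We will substitute knockdown, dominant-negative dynamin or another inhibitor screened identically. Additional washing or fitting a measured background decay is acceptable only if it restores the vehicle donor-only lifetime. Free biexponential fits could assign drug photons to interacting donors and will not serve as a correction. Drug-dominated wells will be reported as unmeasurable.
5. **Calculate efficiency.** Every row will contain donor-only controls. We will use E = 1 − τDA/τD, with that row's lifetimes in the presence and absence of acceptor.
6. **Cross-check the direction.** Under polarised donor excitation, acceptor anisotropy is r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where Ipar and Iperp are parallel and perpendicular intensities and G corrects unequal detection. Both r and lifetime should fall. Shorter lifetime with higher r will be classed as probable artefact, and r will not be converted to efficiency.
7. **Confirm the block.** Stimulated wells will be examined for receptor-containing vesicles, which can still form under dynasore.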